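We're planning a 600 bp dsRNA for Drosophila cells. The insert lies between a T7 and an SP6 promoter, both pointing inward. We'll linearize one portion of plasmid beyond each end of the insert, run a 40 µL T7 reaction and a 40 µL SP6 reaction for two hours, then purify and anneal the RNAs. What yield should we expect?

Your map resembles a low-yielding arrangement, in which enzymes enter one stretch of DNA from opposite sides and probably impede each other. In a one-tube synthesis, two inward T7 promoters make about three- to sevenfold less than outward ones with a target copy each. Their run-off products also show more apparent multimers than terminated, RNase T1-trimmed ones.

The yield penalty, though, needs both promoters to be active on the same molecule. Each of your tubes holds just one polymerase, which ignores the other's promoter, so all the traffic goes one way.

Expect each kit's ordinary single-strand yield, with the scarcer strand limiting you to about twice its mass in duplex. Go ahead as planned, mix equimolar amounts, heat them and let them cool slowly.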